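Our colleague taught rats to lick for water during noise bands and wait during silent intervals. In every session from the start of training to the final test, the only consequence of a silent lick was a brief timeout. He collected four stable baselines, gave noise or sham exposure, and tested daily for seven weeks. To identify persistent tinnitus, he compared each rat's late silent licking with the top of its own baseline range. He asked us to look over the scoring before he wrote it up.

**Review:** A baseline cutoff becomes misleading when rats learn to suppress licking under shock and are then tested with the shock removed. Suppression weakens, so even controls cross the line. In that design, the remedy is to retain the same mild, intermittent, capped shock throughout testing.

Here, the only penalty was a timeout, and it applied in every session. Nothing was withdrawn after exposure, so baseline and test scores were earned under identical rules. His comparison is appropriate, and there is no reason to introduce shock or adjust the cutoff.

He should finish the scoring as usual. That means calculating licks per silent trial for each preceding band and omitting lick-free runs that start with a sound trial. A rat is persistently positive when at least one band consistently exceeds its baseline limit across weeks five to seven. The write-up should include the routine checks of sham stability, licking during sound, and hearing thresholds in positive and negative animals. It should call the outcome tinnitus-like behavior, since licking cannot verify what a rat hears.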